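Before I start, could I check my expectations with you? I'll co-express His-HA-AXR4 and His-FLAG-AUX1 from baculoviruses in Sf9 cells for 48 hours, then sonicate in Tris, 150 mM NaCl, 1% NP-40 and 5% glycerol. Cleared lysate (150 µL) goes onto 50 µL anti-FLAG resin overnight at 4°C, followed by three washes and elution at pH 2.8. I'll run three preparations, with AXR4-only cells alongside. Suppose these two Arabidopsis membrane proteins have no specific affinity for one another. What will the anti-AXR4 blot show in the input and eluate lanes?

The input is the easy part. By 48 hours both infections should be producing AXR4, and sonication in 1% NP-40 should put a good share of it into the cleared lysate. The resin recognises FLAG, which only AUX1 carries. Both proteins have His tags, but those won't bind anti-FLAG or appreciably link the two, so AXR4 needs some other way onto the beads.

Could abundance alone provide it? These are two overexpressed membrane proteins, so they might end up sharing a micelle or a scrap of undissolved membrane, and the AXR4-only control wouldn't reproduce that. Let me put rough numbers on it. NP-40 at 1% is about 16 mM, far above its critical micelle concentration, which gives something like 100 µM micelles. Even well-expressed membrane proteins would probably be around a micromolar or less in the lysate. With roughly a hundred micelles or more per AXR4 molecule, chance sharing should be rare, and in an ordinary lysate there is enough detergent to disperse the membranes too.

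Then there are the clearing spin, which removes large fragments and aggregates, and three washes, which dilute away unbound protein. With NP-40 kept in the wash buffer, chance neighbours have little reason to stay together. A little AXR4 may stick to the resin or to misfolded AUX1, but I'd expect that to be a tiny fraction of the input. The acid will release AUX1 along with whatever is still attached, and without an affinity between them that should include very little AXR4.

So across your three preparations, expect a clear AXR4 band at roughly 55 kDa in both the co-expression and AXR4-only inputs, and no AXR4 band in either eluate, or at most a faint trace on a long exposure.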